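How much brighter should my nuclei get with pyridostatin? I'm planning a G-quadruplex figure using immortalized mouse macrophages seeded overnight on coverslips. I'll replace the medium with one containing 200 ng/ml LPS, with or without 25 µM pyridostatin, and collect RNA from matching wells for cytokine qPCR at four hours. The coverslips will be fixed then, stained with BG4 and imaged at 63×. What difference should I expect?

Best answer: Notice that you are taking one late picture of a changeable structure while two treatments act on the cell. The picture records the balance of formation and loss at that instant. A compound can slow the loss, yet produce no net gain if formation also falls under the combined treatment. Its downstream effects may persist all the same.

Quadruplexes are structures of this kind, and LPS is your second treatment. For this particular pairing, expect little or no extra brightness, even while induction of many cytokines is nearly abolished. One unproven explanation is that stabilized quadruplexes halt transcription, which then stops exposing the single strands they form from. Your figure would invite readers to conclude, without justification, that pyridostatin never stabilized anything.

Because LPS added simultaneously or earlier can wipe out the increase, build the figure around vehicle and pyridostatin in cells that receive no LPS. Keep 25 µM and four hours, and measure intensity nucleus by nucleus. Instead of aiming for a set fold change, look for a treated-to-vehicle ratio of means above one in each of three independent experiments. Your present pair can sit beside that comparison. If you need raised signal in LPS-exposed cells too, give pyridostatin four hours before LPS, include a matched vehicle pretreatment, and repeat the cytokine measurements on that schedule.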